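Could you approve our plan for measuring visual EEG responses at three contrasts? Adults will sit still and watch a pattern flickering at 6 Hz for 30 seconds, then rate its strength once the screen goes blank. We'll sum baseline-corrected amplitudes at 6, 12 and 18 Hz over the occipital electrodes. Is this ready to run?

Seeing ratings alongside a summed signal, I checked whether something besides vision could feed the sum. A total exaggerates one process whenever another contributes unnoticed. Glucose loss from some bacterial cultures, for instance, overstates uptake because much of the sugar is merely converted and left in the medium.

For a task to do that to your peaks, it must keep time with the stimulus. This happens near 0.1 Hz, where people follow every rise and fall with a slider. Their rating can add harmonics, making the fundamental alone the safer measure.

Your participants sit still through a fast flicker and respond once, afterwards. That response cannot supply activity repeating six times a second during the trial. Fast stimulation without synchronized movement is just where harmonic summation is appropriate, so go ahead and compare the three contrasts using your sum.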